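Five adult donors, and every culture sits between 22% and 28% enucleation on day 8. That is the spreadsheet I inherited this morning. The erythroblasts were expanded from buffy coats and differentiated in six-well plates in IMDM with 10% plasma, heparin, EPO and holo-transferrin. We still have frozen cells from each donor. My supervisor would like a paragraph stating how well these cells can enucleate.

Such tightly grouped values can arise when every culture shares the same constraint. Here the likely one is IMDM, whose nutrient and salt levels depart from blood in ways that added plasma does not fix. Agreement among donors therefore cannot establish their capacity. In human plasma-like medium (HPLM), I would expect half or more to enucleate by day 8, with higher cell counts, though independent confirmation is lacking.

I will thaw cells from at least three donors and seed each equally into IMDM and HPLM. Both arms get 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, with medium changes on days 3 and 6. On day 8, I will measure the CD235a-positive, DRAQ5-negative fraction, inspect cytospins and count viable cells without the free nuclei. The deciding figure is viable count × enucleated fraction ÷ cells seeded.

For now, my paragraph will say: "Enucleation was 22–28% on day 8 in IMDM. The basal medium is a likely limitation, and achievable rates may be about twice as high."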